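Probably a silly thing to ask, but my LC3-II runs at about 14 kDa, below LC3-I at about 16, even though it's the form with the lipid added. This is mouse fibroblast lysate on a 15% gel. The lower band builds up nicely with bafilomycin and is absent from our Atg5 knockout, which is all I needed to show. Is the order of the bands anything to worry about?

No, that's exactly the order they should run in. LC3-II is slightly heavier, but the attached phosphatidylethanolamine makes it more hydrophobic, and it migrates faster in SDS gels, probably because it binds more SDS. Apparent sizes of about 16 to 18 kDa for LC3-I and 14 to 16 kDa for LC3-II are standard.

Your controls also settle the band's identity. It builds up with bafilomycin because its lysosomal degradation is blocked, and it's missing from the knockout because lipidation requires Atg5.

Label the bands LC3-I and LC3-II, keep both in the crop with the nearest size marker, and carry on. If you later quantify them, normalise LC3-II to a loading control rather than to LC3-I, since antibodies often detect the two forms unequally.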